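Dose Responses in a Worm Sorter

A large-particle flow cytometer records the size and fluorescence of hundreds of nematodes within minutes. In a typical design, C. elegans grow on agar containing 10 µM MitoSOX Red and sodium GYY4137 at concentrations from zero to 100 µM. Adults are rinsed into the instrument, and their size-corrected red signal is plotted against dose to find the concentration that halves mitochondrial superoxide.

Such a curve may describe the loss of working dye. At 100 µM, GYY4137 can quench MitoSOX in the agar and leave animals almost dark. Counting more worms only makes the wrong answer more precise, and neither unstained nor oxidant-only controls expose it. The evidence is sparse and qualitative, so check each dose yourself.

Prepare seeded, worm-free plates with vehicle, donor, dye plus vehicle, and dye plus donor. Follow your usual mixing order and incubation, then compare color and fluorescence. Repeat in buffer with xanthine and xanthine oxidase, because the unoxidized probe is dim. Retained signal equals (dye with donor − donor alone)/(dye with vehicle − vehicle alone). A value below one, beyond replicate scatter, makes joint exposure unreliable.

Run the dose series on dye-free agar. Wash the adults three times in M9, stain briefly in darkness on identical donor-free plates, and allow an hour of gut clearance before sorting. Pilot this unvalidated sequence, since drug effects may fade after withdrawal. Confirm any remaining decline with a genetically encoded redox sensor, and check membrane potential.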